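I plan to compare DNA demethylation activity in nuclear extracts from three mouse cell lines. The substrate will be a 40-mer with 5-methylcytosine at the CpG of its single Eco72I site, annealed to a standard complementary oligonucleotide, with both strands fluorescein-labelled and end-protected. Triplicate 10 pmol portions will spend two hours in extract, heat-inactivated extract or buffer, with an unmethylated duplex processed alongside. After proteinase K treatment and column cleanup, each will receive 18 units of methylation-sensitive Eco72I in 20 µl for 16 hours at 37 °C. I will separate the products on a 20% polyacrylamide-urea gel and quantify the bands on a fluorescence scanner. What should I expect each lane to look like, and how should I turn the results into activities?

The unmethylated duplex should give short fragments, and I am counting on the buffer and heat-inactivated samples staying at 40 nucleotides, with active extract falling in between. But my complementary oligonucleotide is unmethylated, so the substrate is only hemimethylated. An enzyme blocked by methylation on both strands may still cut such a site slowly, or nick its unmethylated strand. I don't know how strictly Eco72I discriminates, and 18 units for 16 hours gives any leakiness time to show. Every lane could then contain fragments, leaving little room to detect demethylation. With fluorescein on both strands, even nicking would look like product.

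Methylating both strands should protect better, but I might then miss molecules demethylated on only one. Simply using less enzyme is also a gamble, because 10 pmol is a lot of sites to cut.

Degradation worries me less. The ends are protected, and random internal cutting would give a smear instead of defined fragments. Proteinase K and the column should remove proteins that could shield the site, and the unmethylated duplex will reveal any inhibitor carried over.

Before using any extract, I will titrate Eco72I on untreated hemimethylated and unmethylated duplexes, sampling at 1, 4 and 16 hours, and adopt the mildest digest that cuts the control almost completely while sparing both substrate strands. If none does, I will switch to a methylated complement. Only then should I expect intact negative controls and extract-dependent fragments. For each lane, I will divide fragment signal by total signal, subtract the heat-inactivated fraction, and divide by the difference between the unmethylated and heat-inactivated fractions. Multiplying by 10 pmol and dividing by two hours and the mass of extract protein gives apparent activity, as sites made cleavable per hour per milligram, averaged over the incubation.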